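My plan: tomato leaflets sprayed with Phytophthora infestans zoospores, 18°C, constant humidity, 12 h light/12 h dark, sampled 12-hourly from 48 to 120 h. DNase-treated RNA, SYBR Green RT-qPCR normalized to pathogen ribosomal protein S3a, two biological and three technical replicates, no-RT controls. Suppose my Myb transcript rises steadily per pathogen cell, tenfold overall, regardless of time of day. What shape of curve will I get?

The measured quantity is Myb RNA divided by S3a RNA, so increasing pathogen biomass cancels, and the shape depends on whether S3a stays reasonably constant per cell.

A hypha inside the leaflet experiences alternating light and darkness, and successive samples fall in opposite phases. If S3a followed that cycle, it would impose a zigzag on the curve. A tenfold rise over six intervals averages about 1.5-fold per step, so S3a would need a day-night swing of that size to flatten alternate steps, and more to reverse them. However, the hypha is at constant temperature and humidity, feeds continuously on host tissue, and needs ribosomes in both phases. A small ripple is possible, but nothing here points to a dominant rhythm.

Later, some hyphae exhaust their surroundings and form sporangia, which may contain less ribosomal protein mRNA. This could exaggerate the late rise somewhat. The extract nevertheless averages over many developmental stages, including abundant growing mycelium, and such drift would not reverse the trend. Freezing leaflets immediately, with dark samples collected under minimal light, leaves little time for a harvesting response.

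The expected result is a steadily rising curve, reaching roughly ten times the 48 h value by 120 h, without a substantial daily oscillation. That corresponds to a fall of about 3.3 cycles in Myb Ct minus S3a Ct. Since each step averages only about half a cycle, occasional flat segments or small dips would be ordinary scatter, especially early, when pathogen RNA is scarce.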